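When an incidental trait helps to set a score, a group can win on that trait and be credited with something else entirely.

Biochemists probe a new protein inside the ribosome with a bulky label, reading weak labelling as a compact, buried chain. But even outside the ribosome's tunnel, some chains label less than others, possibly because nearby structure shields them. An extended chain with a low ceiling can therefore seem more compact than one that really is.

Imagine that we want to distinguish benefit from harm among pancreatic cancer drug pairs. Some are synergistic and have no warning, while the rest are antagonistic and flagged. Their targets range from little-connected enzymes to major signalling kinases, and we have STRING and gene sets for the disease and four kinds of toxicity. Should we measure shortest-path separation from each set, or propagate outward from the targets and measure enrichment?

Each chain had its own ceiling, and each pair may have its own general nearness to everything, set by how many targets it has and how central they are. That is a proposal, as shielding was. What we know is that synergistic pairs without warnings tend to be closer to disease and toxicity genes together. Read that as risk, and you rank the groups backwards.

The biochemist can rescale to each chain's ceiling, but we can't assume that a correction will restore our order. So choose propagation, which asks which genes the targets reach preferentially. Keep edges above 400, run a random walk with restart probability 0.5, and take the non-seed genes above the elbow into preranked enrichment. Expect synergistic pairs to lead for disease, and flagged pairs for general toxicity and liver injury. Cardiotoxicity and neurotoxicity can still run backwards, so check how many genes they share with the disease set before interpreting either.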